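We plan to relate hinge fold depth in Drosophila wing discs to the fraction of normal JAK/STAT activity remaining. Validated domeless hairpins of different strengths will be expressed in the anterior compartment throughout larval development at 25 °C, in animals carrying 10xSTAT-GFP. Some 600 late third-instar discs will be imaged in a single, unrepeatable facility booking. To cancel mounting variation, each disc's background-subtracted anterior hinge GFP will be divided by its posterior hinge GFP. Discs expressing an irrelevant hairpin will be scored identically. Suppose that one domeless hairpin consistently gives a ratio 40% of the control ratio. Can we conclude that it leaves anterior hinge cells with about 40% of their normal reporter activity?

The normalised result equals the fraction of anterior signal remaining divided by the corresponding fraction of posterior signal. A value of 0.40 therefore means 40% anterior activity only if the posterior hinge is unchanged by the knockdown.

Several concerns can be set aside. GFP is stable, but knockdown throughout larval development leaves little opportunity for earlier signal to persist. Background is subtracted, and the irrelevant hairpin accounts for the normal difference between compartments and for general effects of hairpin expression. The claim also concerns reporter activity, so GFP need not be strictly proportional to STAT activation.

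The denominator is harder to defend. Using the opposite compartment as a control works when a manipulation affects only the cells expressing it. The hairpin stays anterior, but Domeless is the receptor for secreted Unpaired ligands, which can cross the compartment boundary. Removing receptor can reduce ligand capture and leave more to reach posterior cells. JAK/STAT also supports hinge growth, so prolonged knockdown may change the amount of ligand-producing tissue, and the growth and folding of the neighbouring compartment. Posterior GFP could thus move in either direction, and by more with stronger hairpins.

For illustration, an anterior signal at 50% of normal with a posterior signal at 125% gives exactly 0.40. So does an anterior signal at 32% with a posterior signal at 80%. Consistency across 600 discs cannot distinguish these cases, and such a bias would distort the curve relating fold depth to activity.

The ratio alone therefore does not establish 40% residual activity, because the reference may itself respond. Since the booking cannot be repeated, identifiable control and knockdown discs should be mounted together and imaged at fixed, unsaturated settings, allowing unnormalised posterior GFP to be compared across genotypes. If it is unchanged within a narrow margin, the 40% reading stands. Otherwise, anterior GFP should be expressed relative to the anterior hinges of controls on the same slide.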